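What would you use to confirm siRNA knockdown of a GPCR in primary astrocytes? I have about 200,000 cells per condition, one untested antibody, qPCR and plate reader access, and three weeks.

I'd use RT-qPCR as the main evidence, backed by a functional assay on the plate reader. GPCR antibodies are often nonspecific, and an untested one could use up your cells without giving an answer.

- In week one, validate the primers (90 to 110% efficiency, one melt peak) and run an agonist dose response on untreated cells. Try two independent siRNAs at 10 to 25 nM against a non-targeting control.
- In week two, put about 60,000 cells per condition towards RNA and the rest into 96-well plates at 10,000 to 15,000 per well. Collect RNA at 48 hours with a micro-scale kit, and test function at 72 to 96 hours.
- Use week three to finish three independent cultures, staggering their starts if you can.

Aim for at least 70% mRNA loss against two stable reference genes. Include DNase treatment and a no-RT control, since many GPCR coding regions lack introns.

Match the functional assay to the coupling: IP1 accumulation or Fluo-4 calcium for Gq, cAMP for Gs, or inhibition of forskolin-stimulated cAMP for Gi. Calcium generally needs injectors and the usual IP1 kit needs TR-FRET, so check your reader before ordering. Use a selective agonist near its EC50, because spare receptors can hide knockdown at saturating doses, and stimulate an unrelated receptor to show the cells still respond.

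Try the antibody only on spare cells, warming samples at 37°C instead of boiling, and trust a band only if both siRNAs reduce it. If there's no selective agonist, qPCR with two siRNAs giving the same phenotype is defensible, reported as mRNA knockdown.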